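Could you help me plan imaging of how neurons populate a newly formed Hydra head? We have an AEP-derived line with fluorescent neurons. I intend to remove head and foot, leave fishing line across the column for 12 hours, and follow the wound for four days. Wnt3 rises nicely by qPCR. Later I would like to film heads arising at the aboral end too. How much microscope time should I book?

Hold the booking until you know this line makes ectopic heads. AEP generally does not after this injury, although it raises Wnt expression like the responsive Basel and 105 strains. You could spend four days filming a wound closing.

Pilot the reporter, its parental stock and Basel together, since the evidence on strains is limited. Remove both ends, immediately impale crosswise for 12 hours, and count ectopic tentacles on day four. Include impaled intact Basel as a negative control.

If only the amputated Basel respond, suspect genetic background. Obtain a reporter in a responsive background, or stain neurons in Basel fixed at successive times. If live imaging of your line is essential, grafting or drug induction may still work.

For aboral heads, thread trimmed columns lengthwise for 12 hours and then cut away the oral half, which otherwise suppresses them. AEP may well fail here too, but that needs checking directly.

Finally, divide the number of heads you need by the fraction of pilot animals forming one, and book for at least that many animals.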